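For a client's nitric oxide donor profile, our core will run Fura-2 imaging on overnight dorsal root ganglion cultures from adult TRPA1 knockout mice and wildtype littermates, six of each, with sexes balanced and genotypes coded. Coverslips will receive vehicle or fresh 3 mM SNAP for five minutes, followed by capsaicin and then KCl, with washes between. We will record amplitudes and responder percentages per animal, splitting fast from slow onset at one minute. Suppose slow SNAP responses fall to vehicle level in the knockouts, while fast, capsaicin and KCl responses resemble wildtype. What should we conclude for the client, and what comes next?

This pattern would tell me that the slow response to the SNAP solution needs TRPA1, while the fast one does not. Normal capsaicin and KCl responses argue against unhealthy knockout cultures or missing nociceptors. Capsaicin comes afterwards, so it cannot have desensitized the SNAP response, and the vehicle coverslips account for solvent and perfusion effects.

What I cannot yet say is that nitric oxide is responsible. At 3 mM, SNAP supplies far more parent compound than free NO, and it can transfer its nitroso group directly to protein thiols. It also brings an N-acetylpenicillamine backbone and yields the corresponding disulfide and nitrite as it decays. TRPA1 responds to many thiol-reactive compounds, so the backbone or a breakdown product could produce a slow calcium rise that vanishes in the knockout just as an NO response would. Fresh preparation limits breakdown but leaves the backbone, and vehicle contains neither. I consider this a serious risk, though I cannot tell which species is active.

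The Fura-2 illumination matters too, since SNAP absorbs near 340 nm and can be photolysed. An optical artefact alone would not depend on genotype, so it cannot explain the slow component. The fast component has no such protection, and its persistence in knockouts says nothing about whether NO causes it.

I will tell the client that 3 mM SNAP evokes a slow TRPA1-dependent response and a fast TRPA1-independent signal, with neither yet attributable to NO. Next I will compare fresh SNAP with fully light-decomposed SNAP and with 3 mM N-acetylpenicillamine on sister wildtype coverslips, matched for pH, solvent and illumination. If either control reproduces a component, that component cannot be reported as evidence of NO action. If only fresh SNAP does, I will describe it as depending on NO release or nitroso transfer.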